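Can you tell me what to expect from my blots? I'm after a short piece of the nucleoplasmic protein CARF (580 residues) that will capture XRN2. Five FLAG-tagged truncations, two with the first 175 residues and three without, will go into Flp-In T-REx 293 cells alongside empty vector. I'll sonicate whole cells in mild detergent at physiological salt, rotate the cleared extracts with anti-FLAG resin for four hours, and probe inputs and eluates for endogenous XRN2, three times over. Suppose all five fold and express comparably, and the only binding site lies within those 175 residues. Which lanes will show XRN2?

Let's follow XRN2 from the nucleus to the blot. We might worry that a truncation loses its nuclear localisation signal and never meets XRN2 in the cell. But we sonicate whole cells, which breaks the nuclei and mixes the compartments, and then allow four hours for binding. For location to matter, the complex would have to be unable to form in the extract, which is unlikely for a folded binding site in mild detergent at physiological salt.

Next we spin, leaving some XRN2 with the debris, while some of the soluble pool stays bound to endogenous CARF or other partners. We would need nearly all of it to be unavailable to lose the signal. Sonication releases nucleoplasmic proteins well, and our expressed bait can compete for XRN2, so these losses should only reduce yield. On the resin, much of the XRN2 stays in the flow-through and a little leaves in the washes, but we need only a fraction to reach the eluate and membrane.

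We should therefore see similar XRN2 bands in all six inputs, and clear bands in the eluates of the two truncations containing residues 1 to 175. The other three eluates and the empty vector should be blank or show only faint background.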